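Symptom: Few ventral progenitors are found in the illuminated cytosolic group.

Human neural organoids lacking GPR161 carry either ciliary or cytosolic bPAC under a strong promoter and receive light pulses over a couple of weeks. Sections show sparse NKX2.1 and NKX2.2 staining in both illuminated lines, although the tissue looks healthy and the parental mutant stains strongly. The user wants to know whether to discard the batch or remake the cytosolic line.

Action: Keep both, and treat the illuminated cytosolic group as a dorsalising treatment. Prolonged cAMP elevation can suppress this ventralisation from either compartment, so remaking the same line is unlikely to help. Use the illuminated parent as the ventral reference, and check that continuous 500 nM forskolin also dorsalises it. Evidence on relative potency is thin, so compare the dark minus light change in ventral fraction between constructs, with a confidence interval. Use cytosolic bPAC as a negative control only after demonstrating compartment specificity at your dose and duration.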